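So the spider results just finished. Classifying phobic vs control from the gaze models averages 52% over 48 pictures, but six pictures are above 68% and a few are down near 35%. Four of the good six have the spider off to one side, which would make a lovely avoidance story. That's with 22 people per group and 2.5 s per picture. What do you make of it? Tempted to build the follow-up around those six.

My best bet is noise. With 44 people, chance accuracy has a standard error of about 7.5 points, often more under cross-validation, so 48 pictures can produce both your winners and those 35% scores. I wouldn't build around the six yet.

1. If these are HMMs, refit with at least ten seeds and report them all, since initialisation alone can change the winning pictures and overall significance.
2. Shuffle group labels across participants 1,000 times, rerunning the cross-validation for each seed. Check that shuffled accuracy averages near 50%, then compare your mean, best accuracy and count above 68% with the shuffled results.
3. Test avoidance directly by comparing groups on spider dwell time across all 48 pictures, including spider position as a predictor. Four of six means little if most spiders are off-centre.

If avoidance still appeals, manipulate position in new participants and show pictures for 6 to 8 seconds, since 2.5 may mostly capture initial vigilance.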